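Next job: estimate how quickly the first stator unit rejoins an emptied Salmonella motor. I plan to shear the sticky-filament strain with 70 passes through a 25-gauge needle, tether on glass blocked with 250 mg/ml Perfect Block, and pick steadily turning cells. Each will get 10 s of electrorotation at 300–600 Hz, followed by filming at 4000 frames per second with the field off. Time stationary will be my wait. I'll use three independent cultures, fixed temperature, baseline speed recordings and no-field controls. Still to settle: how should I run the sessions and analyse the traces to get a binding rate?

A cell stuck to the glass would also look stationary, but these cells turn steadily beforehand, sit on blocked glass and have just been spun freely, so sticking should be rare. The films will reveal exceptions: an empty motor lets the body wander by Brownian rotation, whereas adhesion pins it. No-field controls give the background frequency of stops.

For each culture, interleave controls and treated cells, record the baseline, and film for a fixed period from switch-off, initially about 120 s. Extract unwrapped angle against time. Motors still driving at switch-off were not emptied, so exclude them. Score arrival as the onset of sustained directional rotation, using one threshold throughout. Censor waits at the end of filming, or at the moment of any pinning. Plot the fraction still waiting on a logarithmic axis, where a straight line supports a single rate.

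The binding rate per empty motor is the number of first arrivals divided by total waiting time, including censored waits. Report each culture and the pooled value, with relative error roughly 1/√(arrivals).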